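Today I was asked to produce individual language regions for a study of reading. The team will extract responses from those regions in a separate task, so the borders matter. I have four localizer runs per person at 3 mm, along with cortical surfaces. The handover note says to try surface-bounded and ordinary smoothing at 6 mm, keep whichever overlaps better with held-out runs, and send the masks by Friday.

Every response they extract will depend on this choice, and the proposed contest changes two things at once. With voxels about as thick as cortex, bounding the kernel leaves far fewer to average, even at a true 6 mm. It could win simply because 6 mm of ordinary smoothing is too much, and I could still be shipping swollen regions.

So I need two extra candidates: no smoothing, and a Gaussian narrowed to remove the same amount of noise. I'll push unit-variance white noise repeatedly through each person's pipeline, resampling included, and calculate N = 1/output variance per voxel. I'll tune the Gaussian until the gray matter medians agree, then check real residual variance, since white noise is only a stand-in.

Across a few widths, I'll plot held-out Dice, correlation and absolute error against N. If bounded smoothing leads at matched N and beats no smoothing, I'll draw the masks with it. If the curves coincide, the narrow Gaussian will do. If unsmoothed maps come first, I'll use those for this dataset, without making that a lab rule.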